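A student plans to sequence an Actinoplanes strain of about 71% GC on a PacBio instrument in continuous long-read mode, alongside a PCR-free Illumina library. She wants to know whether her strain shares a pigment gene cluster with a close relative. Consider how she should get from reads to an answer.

1. Most people would first search a hybrid SPAdes assembly. Why is finding nothing inconclusive?

Long reads mainly resolve that program's short-read graph. Above about 70% GC, the output can lack whole clusters and over a tenth of the genome. This is known from Pseudonocardia with older nanopore reads, and laboratories report mixed outcomes, so she should test her PacBio hybrid directly.

2. How does she test it?

She assembles the long reads by themselves in Canu at about 70×, after removing short and poor reads, and polishes with Illumina reads in Pilon. She annotates both assemblies and aligns their DNA, disregarding duplicated ends and contaminants. If continuously covered regions are missing from the hybrid, she switches to the Canu version, keeping any read-supported sequence unique to the hybrid. If not, the hybrid stands.

3. What if neither contains the cluster?

She maps raw long reads to the relative. Coverage across the cluster indicates presence. If only the flanks are covered, ideally with reads joining them, she reports it absent.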